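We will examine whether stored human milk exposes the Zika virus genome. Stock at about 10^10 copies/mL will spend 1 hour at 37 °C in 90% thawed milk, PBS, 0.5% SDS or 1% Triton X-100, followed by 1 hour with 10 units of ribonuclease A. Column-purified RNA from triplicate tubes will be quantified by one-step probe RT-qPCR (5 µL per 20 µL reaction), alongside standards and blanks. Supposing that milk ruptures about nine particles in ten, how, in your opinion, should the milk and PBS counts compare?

Let's trace what gets counted. Intact envelopes shield RNA from ribonuclease, while the loosely packed flavivirus core offers little protection after rupture. Free RNA in the stock is digested in both arms, so we are comparing protected genomes.

Column extraction and RT-qPCR work best on watery samples, whereas milk brings fat, protein and calcium. Could these lower the count by themselves? To mimic our effect, they would have to cost about 3.3 cycles. Chaotropic lysis and column washes remove most such material, along with the detergents, so modest recovery differences are plausible but tenfold suppression is unlikely. Control RNA spiked in after adding lysis buffer would check this.

We also rely on ribonuclease working in the sample and stopping at extraction. Milk should not block it, and its own ribonucleases only help digest exposed genomes. Guanidinium lysis then inactivates these enzymes as the intact particles open.

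So we should expect milk to give about a tenth of the PBS count, roughly 3.3 cycles later. If PBS retains around 10^9 copies per mL of mixture, milk should give around 10^8. The detergent controls should fall lower still, with Triton the cleaner comparison because SDS can impair ribonuclease.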